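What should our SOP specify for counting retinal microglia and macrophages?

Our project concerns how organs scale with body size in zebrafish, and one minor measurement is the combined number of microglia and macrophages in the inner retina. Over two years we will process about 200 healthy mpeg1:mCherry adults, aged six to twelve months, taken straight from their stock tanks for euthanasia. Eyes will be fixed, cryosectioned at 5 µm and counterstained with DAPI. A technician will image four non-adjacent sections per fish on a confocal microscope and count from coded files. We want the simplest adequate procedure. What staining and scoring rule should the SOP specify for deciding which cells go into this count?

I need only a combined count, so it does not matter that mpeg1 cannot separate microglia from macrophages. A microglia-specific antibody would add a distinction the project never uses. What matters is whether the reporter includes the wrong cells or misses many of the right ones.

My main doubt is that mpeg1 also labels some B cells in adult zebrafish. That would matter in kidney, gut or skin, and perhaps in an inflamed eye. These are healthy fish taken straight from their tanks, however, and lymphocytes should be scarce within the neural retina. Cells in vessels on the vitreal surface can be excluded by an anatomical boundary. I cannot justify a second leukocyte stain across 200 fish, and demanding a branched shape would discard real macrophages.

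Could I lose the signal? Native mCherry normally survives routine formaldehyde fixation and cryosectioning well enough for confocal imaging, so antibody amplification seems unnecessary. The strongest autofluorescence lies around the photoreceptors and pigment epithelium, outside my region. Nor does a span of six to twelve months give me a particular reason to expect reporter loss.

The thin sections matter more for scoring. At 5 µm, one branched cell can leave several disconnected red fragments, and counting those would measure branching as well as abundance. Requiring a nucleus within the labelled cell body solves this with the DAPI already planned, while non-adjacent sections keep me from meeting the same nucleus twice. Larger nuclei are sectioned slightly more often, but I expect little change in nuclear size among these adults. Coded files already protect against scoring by expectation.

I would specify native mCherry plus DAPI, with no antibody staining. Count one cell for each DAPI-positive nucleus lying within an mCherry-positive cell body, regardless of shape, between the inner limiting membrane and the outer edge of the inner nuclear layer. Red fragments without a nucleus do not count. Report the total as microglia/macrophages. I am confident this is adequate for these healthy fish.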